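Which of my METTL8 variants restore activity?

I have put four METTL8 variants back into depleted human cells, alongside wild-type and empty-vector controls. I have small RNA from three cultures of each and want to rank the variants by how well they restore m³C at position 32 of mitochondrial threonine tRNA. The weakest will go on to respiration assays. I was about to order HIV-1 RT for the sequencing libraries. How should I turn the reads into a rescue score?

Your reads arise when a reverse transcriptase meets m³C and either stops, inserts the usual G, or inserts a wrong base and continues. That last outcome supplies the useful signal, so settle the enzyme first.

I would order ProtoScript II. HIV-1 RT's reputation for errors does not predict its behavior at this base. Although derived from M-MuLV, ProtoScript II tends to stop less there and miscopy slightly more. Use its supplied buffer, 1 mM dNTPs and 10 mM DTT for one hour at 42 °C, then 16 hours at 35 °C, though the overnight benefit is unproven.

Evidence for that preference is narrow, and sequence context or optimized magnesium could alter it. You can check on synthetic m³C RNA by dividing mutated read-through reads by all reads reaching the site, including stops.

For each culture, calculate r as non-C calls over coverage at position 32. Score rescue as (variant r − empty-vector r) / (wild-type r − empty-vector r). Confirm that AlkB D135S removes the signal, and treat the scores as relative, since absolute occupancy needs calibration.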